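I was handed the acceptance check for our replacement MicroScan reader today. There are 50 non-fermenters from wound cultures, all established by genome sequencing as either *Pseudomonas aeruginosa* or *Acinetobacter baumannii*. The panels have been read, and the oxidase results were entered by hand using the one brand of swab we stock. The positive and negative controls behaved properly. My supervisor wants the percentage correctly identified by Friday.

Normally I would trust the swabs once the controls pass, and the weakness of that habit is that clear-cut controls say little about borderline organisms. It matters when a collection may contain *Stenotrophomonas maltophilia*, whose oxidase reading can vary between products. A positive entry can be enough for MicroScan to call it another non-fermenter. For such a collection, I would try two brands on several confirmed isolates, check positives with the other brand and recalculate from the same wells.

My isolates, though, have all been sequenced, and each is either *P. aeruginosa* or *A. baumannii*. The first is plainly oxidase positive and the second is negative. The species that causes the concern is absent, so I have no reason to order another product for this job.

I will accept the entries as recorded, count the names that match sequencing, divide by 50 and multiply by 100. I will also break the result down by species and follow up mismatches or low-probability calls through our ordinary procedure. The report can go out on Friday.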